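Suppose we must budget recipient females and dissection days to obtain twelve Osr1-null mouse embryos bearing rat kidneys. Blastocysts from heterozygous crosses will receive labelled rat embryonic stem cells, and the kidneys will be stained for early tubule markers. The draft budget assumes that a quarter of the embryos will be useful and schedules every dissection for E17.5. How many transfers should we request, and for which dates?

An embryo yields a rescued kidney only if it has enough rat cells and is still alive at collection. Enough means more than about 30–40% of the tail, but highly chimeric embryos survive no later than E14.5.

Start with N transferred embryos, of which N/4 are null. Let h be the fraction of these that develop with sufficient chimerism, s the fraction of those alive on dissection day, and k the fraction of those survivors with kidneys. The expected yield is N × h × s × k/4, so twelve rescues require N = 48/(h × s × k). Divide N by embryos per recipient to count females.

At E17.5, s may approach zero, and then no affordable N suffices. If heart defects cause the deaths, even perfect kidneys would not save these embryos. We must therefore change the date.

Estimate the combined yield from initial E13.5 litters, recording viability and plotting kidney count against flow-measured tail chimerism by genotype. Scale the request from that yield, book E13.5 dissections, and allow five to seven days of culture before staining.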